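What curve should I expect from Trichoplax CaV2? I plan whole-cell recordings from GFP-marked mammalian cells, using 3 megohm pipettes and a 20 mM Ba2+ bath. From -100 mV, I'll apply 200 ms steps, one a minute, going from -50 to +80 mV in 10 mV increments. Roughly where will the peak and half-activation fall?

**Best answer:** Voltage and sweep number increase together in your protocol. When a setting is scanned in one direction, any drift caused by the measuring itself becomes part of the curve's shape.

Here the drift is downward, so your later, more positive steps will read too small. Expect a believable curve whose peak and midpoint are probably too negative, suggesting a channel that opens more readily than it does.

Ba2+ currents through Trichoplax CaV2 get smaller with successive pulses, even with your minute of rest at -100 mV. The cause is unknown, but there is a working fix. In every sweep, go to -200 mV for 50 ms and then directly to the test voltage, keeping an eye on leak. First confirm that repeated steps to +10 mV give equal peaks. With that prepulse, expect a maximum near 0 mV and half-activation near -10 mV.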